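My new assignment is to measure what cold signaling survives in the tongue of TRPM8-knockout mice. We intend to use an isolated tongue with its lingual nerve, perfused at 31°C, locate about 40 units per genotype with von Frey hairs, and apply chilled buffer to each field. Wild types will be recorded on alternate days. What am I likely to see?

Forty units, admitted because they respond to pressure, are standing in for a whole nerve. Any census that small can lose a minority completely, even the minority that responds most. By the 3/n rule, I could miss a class making up 7% or so.

In knockout skin, mechanical searching can pass over rare, strong cold responders, touch-sensitive ones included, probably for that reason. The tongue may differ, but I suspect I'd see mostly weak responses whether or not strong ones survive, and might report too complete a loss.

I'll check by adding a separate search in both genotypes, with ice held just clear of the surface, first confirming that it works in wild-type tongue. Both searches will start at 33–35°C. Taking skin as my guide, I'll log at least 100 knockout filaments and give each isolated unit the same controlled cooling. Only the mechanically found units will enter my prevalence estimate.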